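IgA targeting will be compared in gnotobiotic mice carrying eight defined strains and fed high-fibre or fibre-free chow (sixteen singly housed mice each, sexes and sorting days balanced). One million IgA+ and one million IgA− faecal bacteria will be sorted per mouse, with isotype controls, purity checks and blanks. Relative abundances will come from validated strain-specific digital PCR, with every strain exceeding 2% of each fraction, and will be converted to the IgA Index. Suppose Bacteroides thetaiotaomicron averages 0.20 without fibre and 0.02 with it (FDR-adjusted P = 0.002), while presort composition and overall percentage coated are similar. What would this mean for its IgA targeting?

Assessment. The IgA Index compares a strain's relative abundance in the coated and uncoated fractions, so it can move without any change in that strain's own coating. If other strains lost IgA on fibre-free chow, B. thetaiotaomicron would occupy more of the positive fraction by default. That explanation, however, requires the overall percentage coated to fall or the community to shift, and both are similar between diets. A strain's presort abundance is the average of its abundances in the two fractions, weighted by their sizes. With that average and those weights fixed, a higher index means that more of its cells have entered the positive fraction.

Measurement could also move the index, particularly when a strain is nearly absent from one fraction and a pseudocount or contaminant sets the value. Here every strain exceeds 2% of a million sorted bacteria, or roughly twenty thousand cells, which is ample for validated digital PCR. Blanks, isotype controls and purity checks cover reagent background, nonspecific staining and missorting. Occasional uncoated cells carried in coated clumps are unlikely to produce a sizeable shift while purity remains acceptable.

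A shared cage or an unusual sorting session could likewise resemble a diet effect. Single housing makes the sixteen mice per diet independent, however, and sex and sorting day are balanced. The adjusted P value of 0.002 already allows for testing several strains, leaving chance a poor explanation.

The result would therefore mean, with good confidence, that a larger proportion of faecal B. thetaiotaomicron cells is IgA-coated without fibre. The strain moves from being coated about as often as the community average to being preferentially coated, with some offsetting decline among the others. The value of 0.02 thus indicates little preference, which is compatible with substantial binding. Whether the increase arises from altered antibody production or altered display of surface antigens is a separate mechanistic question. The finding can be reported as increased IgA targeting, with no addition to the design.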